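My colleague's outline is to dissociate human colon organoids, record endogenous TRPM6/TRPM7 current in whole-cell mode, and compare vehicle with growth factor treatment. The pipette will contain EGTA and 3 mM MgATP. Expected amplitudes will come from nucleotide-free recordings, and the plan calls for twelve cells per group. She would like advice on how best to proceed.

Run a pilot before fixing twelve cells. Although heteromers overexpressed in HEK 293 cells are insensitive to MgATP, native current in mouse trophoblast stem cells is halved near 3.2 mM, with about 30% left at 5 mM in 2.7 mM EDTA. Those numbers may not transfer to human colon or EGTA, so treat a smaller signal as a risk to check. Interleave 0 and 5 mM calculated MgATP in your buffer, reading +80 mV at 400 seconds. Titrate if the fraction is far from 30%, and set group sizes from recordings in the final 3 mM solution.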